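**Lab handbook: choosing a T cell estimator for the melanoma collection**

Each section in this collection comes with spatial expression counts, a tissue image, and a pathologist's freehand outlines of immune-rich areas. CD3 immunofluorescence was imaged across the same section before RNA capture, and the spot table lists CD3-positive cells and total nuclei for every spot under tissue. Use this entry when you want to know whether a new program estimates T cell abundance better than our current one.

Score the programs directly against the CD3 measurements.

When freehand outlines are the only reference, an annotator may have skipped a whole infiltrate, and a program that detects it loses credit. That situation calls for blinded regrading of disputed spots among outlined and random controls. In this collection, every spot has a marker measurement, so a low value reflects something observed at that location. No second reading of unmarked tissue is needed.

1. **Run the usual image checks.** Confirm that the fluorescence image aligns with the spot grid, and remove folds, blurred areas, and spots without nuclei. These faults make the reference unreliable for any program.
2. **Calculate the reference fraction.** Divide CD3-positive cells by total nuclei at each spot. This puts the stain on a scale comparable to the estimated proportions.
3. **Set the positive threshold before opening the predictions.** Apply it to all retained spots, inside or outside the outlines. Choosing it afterward would let you favor a program without meaning to.
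4. **Run both programs on the same spots.** Keep the CD3 image and counts out of their inputs and tuning, because the reference must remain independent.
5. **Score each section.** Use Spearman correlation for the continuous fractions, and average precision and AUROC for the thresholded labels. Record the share of positive spots too, since chance-level average precision depends on it.
6. **Compare the programs section by section.** Report paired differences and their spread, grouping sections from the same patient. Neighboring spots are correlated, so treating them as independent replicates would overstate your certainty.
7. **Adopt the new program if its advantage is consistent and useful.** Count high estimates at CD3-poor spots as errors in the ordinary way, because those spots were measured just as the positive ones were.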